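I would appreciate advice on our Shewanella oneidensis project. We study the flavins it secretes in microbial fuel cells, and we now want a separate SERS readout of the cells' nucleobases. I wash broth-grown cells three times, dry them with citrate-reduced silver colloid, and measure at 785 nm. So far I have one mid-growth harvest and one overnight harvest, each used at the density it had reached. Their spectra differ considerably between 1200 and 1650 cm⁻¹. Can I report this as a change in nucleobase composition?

A quick report could credit nucleobases with bands from a secreted metabolite, and could mistake unequal cell numbers for a biological change. Washed cells appear to spill their contents as they dry with silver, so removing the flavins from the medium does not guarantee their absence from the spectrum.

Nor does the amount in the broth predict the signal. With Pseudomonas aeruginosa, pyocyanin can take over the spectrum at around 6 hours but contribute little at 3 hours or in coloured 24-hour cultures. That behaviour is inferred to reflect cell contents, and I cannot say whether it extends to your flavins. Here is how to find out.

1. Inoculate at a constant optical density, for example 0.15. Use your own growth curve to choose early exponential, late exponential and stationary harvests.
2. Set each harvest to an optical density of 0.3 and confirm by plating. Denser samples can give different patterns, probably because silver sites run short, so scaling your existing spectra will not make them comparable.
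3. Give the cells from 1 mL three washes in water, combine them with 80 µL of colloid, and dry 10 µL portions on foil for 90–180 minutes.
4. Average many locations on the ring, or use a spot roughly 60 µm across.
5. Record riboflavin and flavin mononucleotide alongside guanine, adenine and uracil on the same colloid. The bases have markers near 663, 735 and 799 cm⁻¹, but compare full patterns at every phase. This comparison decides your assignment.
6. Include colloid alone, uninoculated medium, filtered final wash, and the supernatant of a cell–colloid mixture kept wet. Flavin bands in the wash suggest carry-over, whereas bands seen only in dried cells suggest release.
7. Obtain triplicates on three different days, then select the phase that consistently gives the nucleobase features.

Report a nucleobase change only if it survives matched loading and the flavin comparison.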